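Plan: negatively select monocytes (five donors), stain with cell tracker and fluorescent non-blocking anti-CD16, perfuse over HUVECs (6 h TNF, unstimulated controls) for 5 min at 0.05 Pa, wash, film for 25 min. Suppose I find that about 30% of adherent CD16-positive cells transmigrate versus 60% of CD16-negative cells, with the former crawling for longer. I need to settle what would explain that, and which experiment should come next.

Negative selection leaves the monocytes largely untouched, so anti-CD16 is the one reagent that differs between the subsets. Could it slow them itself? It would have to obstruct adhesion or trigger substantial signalling. CD16 is an IgG receptor with no central part in crossing TNF-activated endothelium, and soluble antibody without secondary cross-linking is a weak stimulus. It is unlikely to halve transmigration in cells that still adhere and crawl.

The best explanation is subset biology. CD16-positive monocytes are CX3CR1-high and CCR2-low, and favour integrin-dependent patrolling. TNF-treated HUVECs display CX3CL1, which could hold them on the surface, and secrete CCL2, which favours diapedesis by CD16-negative cells.

Next, I'll repeat the assay with CX3CL1 blockade, CCR2 inhibition and matched isotype and vehicle controls, paired within each donor. I'll score adhesion, crawling time and transmigration per adherent cell separately. If CX3CL1 retains CD16-positive cells, blocking it should shorten crawling and increase crossing or detachment. If CCL2 drives the gap, CCR2 inhibition should pull CD16-negative transmigration down towards 30%.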